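How can a large change leave a measurement unmoved?

Defective viral genomes reduce how much reporter genome gets packaged into virus-like particles. Yet recipient cells given extra copying machinery can glow almost normally. The supplement probably relieves competition, or possibly amplifies unequal deliveries to one plateau.

In mice immunised with a protein densely coated in a chemical tag, tag-binding B cells overwhelm their rivals. Deleting a gene that restrains such dominance then appears to do nothing, since the winners have almost nothing left to win.

Both tests make a full response too easy.

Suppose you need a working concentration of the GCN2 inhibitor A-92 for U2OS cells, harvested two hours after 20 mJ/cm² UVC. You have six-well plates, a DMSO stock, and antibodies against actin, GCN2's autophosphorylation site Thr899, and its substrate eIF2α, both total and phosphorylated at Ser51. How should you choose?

Ask whether either phosphorylation could stay full on a fraction of normal activity. Self-phosphorylation might, although that explanation is untested.

| Case | Real change | Signal that can hide it |
|---|---|---|
| Particles | Less genome delivered | Boosted glow |
| B cells | Restraint lost | Near-total dominance |
| GCN2 | Kinase inhibited | Thr899 band |

Following that band could make you overdose or discard an effective drug. Unlike the other cases, the remedy is to change the readout and keep the stimulus.

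A-92 can stop eIF2α phosphorylation with Thr899 largely intact. Results vary between laboratories, so compare both in your cells. Run vehicle and 1.25, 2.5, 5, 10 and 20 µM, each with and without UVC, since excess drug can itself raise phospho-eIF2α. Divide phospho-Ser51 by total eIF2α, and take the lowest dose that abolishes the UV-induced increase without raising the ratio in unstressed cells.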